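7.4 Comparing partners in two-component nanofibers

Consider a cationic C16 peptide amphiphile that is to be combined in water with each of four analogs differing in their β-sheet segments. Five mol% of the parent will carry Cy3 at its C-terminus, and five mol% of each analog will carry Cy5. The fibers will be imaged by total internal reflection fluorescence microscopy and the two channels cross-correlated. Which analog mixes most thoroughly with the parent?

Sorting the four mean correlations is not enough. In these fibers, both the mean and the distribution change when the dyes trade monomers, despite sparse labeling far from the β-sheet segment. Photographing more fibers leaves any bias intact. An image-based order therefore requires both assignments, each prepared independently several times side by side. A gap between assignments that clearly exceeds the variation among repeat preparations shows that assignment matters.

The default is to rank without dyes. Mix unlabeled monomers before assembly and measure circular dichroism near 220 nm across compositions at 40 µM total. For parent fraction x, calculate

additive signal = x × pure parent signal + (1 − x) × pure analog signal.

A clear deviation suggests mixing. Agreement is compatible with segregation, including segments within one fiber, but says little when the pure signals are similar.

Next, dilute concentrated equimolar and pure fibers into D2O, keeping them assembled, and follow each monomer's deuteration by mass spectrometry. Converging kinetics suggest mixing. Order the analogs qualitatively from these two measurements, reserving micrographs for coarse structure.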